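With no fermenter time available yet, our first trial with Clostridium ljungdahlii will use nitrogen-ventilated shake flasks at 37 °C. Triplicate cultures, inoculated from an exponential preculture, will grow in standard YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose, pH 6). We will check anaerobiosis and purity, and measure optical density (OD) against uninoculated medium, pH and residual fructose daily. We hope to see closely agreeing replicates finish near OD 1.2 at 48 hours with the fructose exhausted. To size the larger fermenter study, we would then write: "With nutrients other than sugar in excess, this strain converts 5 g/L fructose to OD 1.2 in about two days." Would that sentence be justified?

Optical density registers light scattered by cells, and residual fructose shows how much sugar has disappeared. The medium blank, purity checks and anaerobiosis checks cover background colour, contaminants and oxygen. The hoped-for result would therefore establish the density reached in these flasks, although yeast extract and tryptone may contribute some growth.

The sentence also claims that other nutrients were in excess. Fructose exhaustion would support this only if any other shortage necessarily left sugar behind. However, cells can consume all their sugar while making less biomass from it, and replicates sharing a deficiency would still agree closely.

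There is a specific route to that outcome here. This acetogen gains additional energy by passing electrons from fructose to CO2 through the Wood–Ljungdahl pathway, which depends on iron, nickel, cobalt and tungsten or molybdenum. The 26 g/L of complex ingredients should supply ample amino acids for roughly 0.4 g/L of cells, but the recipe adds no trace metals, leaving their supply to whatever those ingredients contain. It also includes no bicarbonate, while nitrogen ventilation removes the CO2 that the cells produce and would otherwise reuse. Either shortage could slow growth or divert electrons into ethanol and alter the yield, with fructose still running out.

Neither limitation has been demonstrated, but daily OD, pH and fructose readings in one condition cannot exclude them. A better-supplied fermenter could thus give a different density and timing.

The sentence would not be justified. The result should be reported as "In nitrogen-ventilated flasks of unsupplemented YTF, cultures consumed 5 g/L fructose and reached OD 1.2 in about two days." Before that figure is used for sizing, parallel flasks should test added trace metals and a CO2-containing gas, separately and together, at matched starting pH.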